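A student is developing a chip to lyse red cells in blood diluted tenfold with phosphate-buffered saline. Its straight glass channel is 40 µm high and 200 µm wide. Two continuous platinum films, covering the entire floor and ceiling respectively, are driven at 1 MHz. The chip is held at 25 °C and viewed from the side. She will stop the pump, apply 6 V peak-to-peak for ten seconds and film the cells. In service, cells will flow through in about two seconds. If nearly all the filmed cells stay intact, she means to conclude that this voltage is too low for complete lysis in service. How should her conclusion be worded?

Her argument is that cells surviving ten seconds at rest would also survive two seconds in flow. That holds only if stopping the pump doesn't give them gentler treatment, so I should look for a way that stationary cells could escape the field.

With patterned electrodes, dielectrophoresis or settling could carry them into weak-field regions that flowing cells never have time to reach. Here, though, continuous films cover the floor and ceiling, giving an essentially uniform field of 3 V peak across 40 µm, or 75 kV/m. A cell sinking several micrometres finds no refuge. Cells may form chains and alter each other's local field, but at roughly four percent haematocrit I can't see that protecting nearly all of them from an otherwise completely lethal exposure. The side view also lets her see the full height.

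Could flow add something destructive? For a channel a centimetre or two long, a two-second transit gives wall stresses of around a pascal, far below those that rupture red cells. Shear also tends to lay the discs flat, presenting their thin dimension to the field, which makes poration harder. Joule heating may be appreciable in saline, but stationary liquid heated for ten seconds should get at least as warm as flowing liquid. Electrode polarisation is modest at 1 MHz, and any voltage lost in the drive circuit is lost in service too.

The induced membrane potential comes to roughly 0.3 to 0.4 V, marginal for poration, so survival would be physically unsurprising. Porated cells can swell and burst later, but her film covers five times the residence time, which is ample for judging lysis in the chip. Her claim is also undemanding, since even a minority of survivors defeats complete lysis.

I'm confident she can state it plainly: "Nearly all cells remained intact during ten seconds at 6 V peak-to-peak and 1 MHz with flow stopped, so this voltage is too low for complete lysis during the two-second passage through this chip."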